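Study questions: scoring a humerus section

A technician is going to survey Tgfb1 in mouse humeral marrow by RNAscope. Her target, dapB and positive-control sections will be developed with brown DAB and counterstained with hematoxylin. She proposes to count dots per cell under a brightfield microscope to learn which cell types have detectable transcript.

RNAscope's red product fluoresces, giving slides stained with it a second readout.

**1. When does that matter?**
In Red-stained marrow, brightfield can make Tgfb1 seem largely confined to megakaryocytes, while fluorescence shows signal in most cells. Negative calls there require TRITC imaging against a negative probe.

**2. Would that filter help this technician?**
It would not, because her chromogen is DAB, which does not fluoresce.

**3. How should she proceed?**
She should confirm RNA preservation with the positive control and count brown dots against dapB in brightfield, as proposed.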